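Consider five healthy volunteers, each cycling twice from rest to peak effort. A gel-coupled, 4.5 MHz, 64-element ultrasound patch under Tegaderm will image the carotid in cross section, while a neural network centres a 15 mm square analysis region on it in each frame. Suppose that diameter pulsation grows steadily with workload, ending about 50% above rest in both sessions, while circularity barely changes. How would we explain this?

Let's start with what stretches the artery. Diameter pulsation is approximately pulse pressure multiplied by how much the wall gives per unit pressure. As our volunteers cycle harder, the heart ejects more blood per beat and does so faster. Systolic pressure climbs while diastolic pressure changes little, so pulse pressure can roughly double. The wall also stiffens as it stretches, so we expect pulsation to grow by less than pressure does. As a rough example, 0.5 mm at rest becoming 0.75 mm at peak fits well.

Now we should ask whether movement could imitate this, since riders move more at higher workloads. Sliding within the image is handled by recentring, and our 15 mm box comfortably holds an artery about 6 to 7 mm across. Moving the box doesn't change the distance between the walls. Tilting could lengthen one axis, but adding 0.25 mm to a 6.5 mm vessel takes about 15 degrees from a square-on view. That would have to recur in step with the heartbeat and grow similarly in both sessions, which is unlikely for a taped patch. Circularity is insensitive to slight ellipticity, but its stability does argue against gross distortion.

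Could we be picking up the jugular vein? It may enter the box, but it is soft and irregular. If it contributed enough to explain the increase, we would expect the outline to change shape noticeably with breathing and effort, and it doesn't.

So we explain the result as a real increase in carotid distension, driven mainly by rising pulse pressure. Circularity holds because a pressurised artery is already nearly round and expands about equally in all directions. We shouldn't read the 50% as a more compliant wall or a 50% rise in pressure, since separating pressure from stiffness would need a blood pressure measurement alongside the images.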